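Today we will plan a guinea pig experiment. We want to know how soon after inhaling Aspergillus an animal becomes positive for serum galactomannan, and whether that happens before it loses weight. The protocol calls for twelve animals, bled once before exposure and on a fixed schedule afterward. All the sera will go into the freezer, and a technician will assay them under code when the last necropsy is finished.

The first tube should never wait in that freezer. An animal that is already positive has no time to positivity, and you need to know that while you can still replace it. Uninfected rabbits can carry a persistently high galactomannan index. The evidence is thin even in rabbits and may not extend to guinea pigs, so test your first delivery before buying many spares.

Assay during acclimatization, against a cutoff chosen in advance. Start from 0.5 and check that it suits your uninfected animals. Rebleed positives and replace those that stay positive. If a fraction p fail, expect to screen 12/(1 − p) animals. Test again within a day before exposure, and read those results before allocating anyone. If positives turn up, check feed, bedding, fluids, and antibiotics.

Could you just subtract the starting value later? Not reliably, because a high background can hide the very rise you are timing, especially near the assay's ceiling. Dropping animals at the end means you infected them without answering your question. Only the sera collected after exposure should wait for the coded batch.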